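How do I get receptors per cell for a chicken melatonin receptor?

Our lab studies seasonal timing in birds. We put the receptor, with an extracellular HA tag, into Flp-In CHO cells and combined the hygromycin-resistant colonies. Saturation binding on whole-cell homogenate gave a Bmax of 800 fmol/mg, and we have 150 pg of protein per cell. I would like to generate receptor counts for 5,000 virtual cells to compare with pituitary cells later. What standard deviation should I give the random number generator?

Your binding data cannot supply one, and a bell curve may be the wrong shape altogether. Hygromycin selected for resistance, which does not guarantee receptor expression. Despite the shared integration site, a Flp-In pool can run from undetectable to very bright. Some receptors do express evenly, and the evidence is too thin to say how often or why others do not, so look at your own cells.

1. Get the average from M = 0.602 × Bmax × P, where P is picograms of protein per cell. Yours is about 72,000 receptors.

2. Stain the HA tag and run flow cytometry, setting the threshold with parental CHO cells. This step matters most. If you use a microscope, count nuclei so that unstained cells are included.

3. Match the stain to what the radioligand reaches. Chilled live cells show surface receptor, while permeabilised cells show the total, which suits a lipophilic ligand in homogenate. A cell with a dim surface may hold plenty inside.

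4. Subtract background, scale the intensities to average M, and draw 5,000 with replacement. Alternatively, set the negative fraction f to zero receptors and give the rest a mean m = M/(1 − f). For lognormal positives with coefficient of variation c, use σ² = ln(1 + c²) and μ = ln(m) − σ²/2.

5. Until you can stain, keep M fixed and try f = 0, 0.25 and 0.5, with c from 0.35 to 1.5. These are only stress tests. Also try a small count in the negatives, which may still signal. If your comparison changes, you need the measurement.

6. Confirm that the virtual cells reproduce M, the negative fraction and the bright tail. If possible, co-stain a signalling readout and compare positives with negatives in each well.

If staining shows one tight positive peak, go ahead with a narrow distribution of that width.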